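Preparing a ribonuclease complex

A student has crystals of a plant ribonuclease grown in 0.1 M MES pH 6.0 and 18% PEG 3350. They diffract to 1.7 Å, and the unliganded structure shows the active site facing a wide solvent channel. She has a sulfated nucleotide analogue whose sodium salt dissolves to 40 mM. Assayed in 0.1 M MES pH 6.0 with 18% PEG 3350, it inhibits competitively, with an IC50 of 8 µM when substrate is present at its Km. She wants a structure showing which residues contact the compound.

An ordinary soak in mother liquor is the right experiment. Highly charged analogues need special handling when crystals grow at a pH where binding is weak, since two or three units can cost about a hundredfold in potency. In that event, one measures inhibition across pH and moves the crystals to the most inhibitory value they tolerate. This student, however, measured tight inhibition in the very solution her crystals grow in, so she has no reason to move them.

First, estimate the concentration needed. For a competitive inhibitor, Ki = IC50/(1 + [S]/Km). With the substrate concentration [S] equal to Km, Ki is 4 µM. At a ligand concentration [L] of 5 mM, the expected occupancy, [L]/([L] + Ki), exceeds 99%. Lattice contacts can weaken binding, so this figure is optimistic, but the margin is generous.

Second, prepare 0.1 M MES pH 6.0 and 18% PEG 3350 containing 5 mM analogue. Make it from concentrated stocks so that the precipitant is not diluted, and confirm the pH once the compound is added.

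Third, transfer several crystals into drops of this solution at their growth temperature. Seal the drops against evaporation, and harvest at intervals, starting with about 10 and 30 minutes.

Fourth, pass each crystal briefly through the same solution made up with 20% glycerol, and plunge it into liquid nitrogen. Keep the analogue at 5 mM during this step so that it does not wash out. If the crystals crack or diffract less well, shorten the soak.

Finally, collect data and calculate a map with the ligand omitted. Look for density covering the whole compound, and use the base to establish its orientation. An isolated tetrahedral peak may be only free sulfate or phosphate. Once the complete analogue is clear, build it, refine the model and list the contacting residues.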